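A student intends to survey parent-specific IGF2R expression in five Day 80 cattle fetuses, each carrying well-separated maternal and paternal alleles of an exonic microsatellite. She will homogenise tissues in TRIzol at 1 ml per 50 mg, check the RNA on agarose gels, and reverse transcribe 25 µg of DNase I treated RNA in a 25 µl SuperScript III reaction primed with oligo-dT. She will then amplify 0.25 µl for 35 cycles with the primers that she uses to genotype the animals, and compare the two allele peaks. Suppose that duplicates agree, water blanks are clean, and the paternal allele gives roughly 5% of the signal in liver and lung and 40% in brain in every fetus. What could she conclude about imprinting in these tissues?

Let's start with what else could supply a paternal peak. Her genotyping primers will amplify genomic DNA, and water blanks cannot detect DNA carried in the RNA. Since DNA contributes both alleles equally, it would have to provide 10% of templates to fake the liver result and 80% to fake the brain result.

Now we estimate roughly. Each PCR receives the equivalent of 250 ng RNA. Even 1% DNA after TRIzol would be about 800 copies of the locus, and DNase should cut that to tens or fewer. A moderately expressed transcript should provide tens of thousands of cDNA copies. Contamination is therefore unlikely to explain 5%, and very unlikely to explain 40%, even allowing for lower expression in brain.

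We might also question 25 µg RNA, which exceeds the usual SuperScript III load. That may reduce yield, but should affect both alleles alike, and agreeing duplicates argue against scarce template. The alleles are well separated, so stutter is not a convincing explanation either.

She can conclude that IGF2R is strongly maternally expressed in liver and lung, probably with slight paternal activity, while imprinting is largely relaxed in bulk brain tissue. A no-RT reaction would cheaply confirm the small residual signal.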